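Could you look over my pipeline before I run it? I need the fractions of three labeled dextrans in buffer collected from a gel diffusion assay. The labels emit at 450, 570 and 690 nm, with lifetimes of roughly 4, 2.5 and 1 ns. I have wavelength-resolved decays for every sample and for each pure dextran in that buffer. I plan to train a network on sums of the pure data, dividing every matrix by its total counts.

Dividing by one total is standard, and its weakness appears when spectra nearly coincide: a network trained on sums learns tiny spectral differences that real samples may not reproduce. That calls for equalizing each channel's decay height and removing dim channels.

Your labels, though, peak 120 nm apart. Slight distortions cannot make one resemble another, and equalizing would erase your strongest signal. Go ahead as planned. Subtract background, sum the references per unit concentration at matched exposure, divide each matrix by its total, and train. Then confirm accuracy on a few pipetted mixtures.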